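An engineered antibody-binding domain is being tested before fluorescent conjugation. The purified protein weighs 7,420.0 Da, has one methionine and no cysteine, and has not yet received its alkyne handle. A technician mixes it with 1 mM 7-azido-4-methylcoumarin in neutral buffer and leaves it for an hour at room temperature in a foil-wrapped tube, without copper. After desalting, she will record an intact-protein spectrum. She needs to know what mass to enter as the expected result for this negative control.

**1. When can a dye like this modify a protein without the other click components?**

It can do so when the protein offers a reactive free thiol. At millimolar concentration, an aryl-type azide can react with such a cysteine within an hour. Spectra may then contain a sulfenamide, heavier by the azide mass minus 28.01 Da, and a species 32.06 Da lighter than the parent.

**2. Does that apply to this domain?**

No, because it has no cysteine. The sulfur in methionine belongs to a thioether, which does not supply the thiol this reaction requires. The foil also prevents light from activating the azide. The ordinary expectation of no covalent labeling is therefore the right one.

**3. What should the technician enter and do?**

She should enter 7,420.0 Da, acquire the spectrum with her usual settings, and compare it with untreated protein. There is no reason to add sulfenamide or sulfur-loss entries, or to prepare a thiol-blocked sample. A match within the instrument's normal tolerance lets her proceed with the conjugation work.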